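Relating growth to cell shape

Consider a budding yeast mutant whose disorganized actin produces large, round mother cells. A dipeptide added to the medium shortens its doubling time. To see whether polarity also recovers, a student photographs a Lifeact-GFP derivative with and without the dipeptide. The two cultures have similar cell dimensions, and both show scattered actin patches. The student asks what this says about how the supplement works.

So far it says little. Lifeact perturbs actin and may already have supplied the shape correction that the dipeptide would give, even with patches still scattered. The evidence for this is limited to one fission yeast mutant, so check it directly.

Grow wild type and mutant with neither, either and both of reporter and dipeptide, confirming the growth benefit in those cultures. Outline the cells with calcofluor. First compare the untreated mutants: a more normal tagged strain reveals suppression. Next, for each independent experiment, subtract treated from untreated width. The untagged difference minus the tagged difference estimates the hidden effect, and needs a confidence interval. Should the reporter alter either comparison, use untagged cells and phalloidin.

Rapid digestion could hide an effect too. Remove the relevant peptidase and titrate the dipeptide in twofold steps. Feeding predicts a higher dose requirement, whereas intact action predicts stronger rescue. No shift is inconclusive. Repeat the microscopy beside untreated double mutants. If the intact dipeptide acts internally, free amino acids should help little and importer loss should end the benefit.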